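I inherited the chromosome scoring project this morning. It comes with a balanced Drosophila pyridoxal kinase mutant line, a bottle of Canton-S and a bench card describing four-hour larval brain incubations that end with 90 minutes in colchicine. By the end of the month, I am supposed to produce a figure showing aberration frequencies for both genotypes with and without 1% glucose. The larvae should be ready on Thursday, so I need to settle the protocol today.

The card assumes that colchicine works equally well in every dish. I cannot assume that for mutants in glucose, where some two in five dividing cells hold on to their spindles. The other three groups should arrest properly, so my most interesting group could be the one short of metaphases.

My first thought is to supply the missing pyridoxal phosphate. That would improve arrest, but it would also suppress the damage my figure is meant to show. Raising the colchicine dose would be a guess. Tyrosine is the better choice because it removes about half the resistance with no detectable effect on breakage. The resistance may involve tubulin losing its terminal tyrosine, though that is unproven.

On Thursday I will warm 0.7% NaCl, dissolve enough tyrosine for a final 1.7 mM (0.31 mg/mL), cool it and add fetal bovine serum to 10%. All four groups get this medium from the first minute, with 1% glucose in one dish per genotype. Each dish holds 2 mL and stays at 25°C.

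If the brains go in at 9:00, I add colchicine to 10 µM in those same dishes at 11:30. Hypotonic treatment starts at 13:00, followed by fixation.

My target is 800 metaphases per group from no fewer than eight brains. Each point on the figure will be one brain's value of 100 × aberrations / metaphases. If I meet uncountable, shattered chromosomes, the whole figure changes to the percentage of cells with aberrations.

I also need two checks. To judge arrest, I will watch for anaphases and immunostain parallel brains for tubulin, recording the share of mitotic cells with spindles. I do not expect zero. To confirm that tyrosine leaves breakage alone, I will score an extra dish of mutants in glucose without it, since the supporting evidence is thin and comes from one allele.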